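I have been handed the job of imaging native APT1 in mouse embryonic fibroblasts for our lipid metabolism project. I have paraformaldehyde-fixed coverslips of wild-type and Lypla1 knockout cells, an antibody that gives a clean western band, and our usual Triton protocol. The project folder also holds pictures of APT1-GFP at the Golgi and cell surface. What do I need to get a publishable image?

I should swap permeabilization for denaturing retrieval: 30 minutes in 5% SDS, 10 mM Tris, 1 mM EDTA, pH 9.0, then 5 minutes at 95°C. I'll cool the coverslips and wash thoroughly before blocking. Triton can leave native APT1 invisible, probably because its epitope stays hidden. I expect mostly mitochondria, and I won't optimize toward those GFP pictures, since the tag appears to create that pattern. Labs report mixed results and mouse cells may differ, so I'll try both treatments on both genotypes and trust only staining that the knockout lacks.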